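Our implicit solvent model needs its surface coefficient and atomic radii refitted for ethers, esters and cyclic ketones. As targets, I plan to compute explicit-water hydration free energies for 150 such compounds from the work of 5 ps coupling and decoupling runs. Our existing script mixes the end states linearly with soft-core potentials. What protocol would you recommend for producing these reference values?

Your fitted parameters can inherit errors in the targets, and linear mixing at this speed can add about 2 kJ/mol, or several times that with poorly chosen soft cores. Move the script to enveloping distribution sampling with negative smoothness. It almost always wastes less work, with the largest benefit for the bulky compounds that anchor your surface coefficient.

For each compound, equilibrate the noninteracting state A and the solvated state B, collecting the average μ and standard deviation σ of U_B−U_A. Leave the soft cores in place and change the mixing rule to

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Here E = (1−λ)μ_A + λμ_B, and a sensible initial smoothness is s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Estimate the A-to-B free energy from both directions, then add μ_B to undo the shift in B.

Doubling the switches to 10 ps would bring either rule into agreement with equilibrium results. At your planned 5 ps, use the new rule and fit to the offset-corrected values.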